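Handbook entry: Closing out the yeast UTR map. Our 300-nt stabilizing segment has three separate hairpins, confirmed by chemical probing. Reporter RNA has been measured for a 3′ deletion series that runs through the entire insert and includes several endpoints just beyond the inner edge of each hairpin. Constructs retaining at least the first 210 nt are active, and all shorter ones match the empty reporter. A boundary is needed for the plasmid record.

The usual practice is to place the boundary at the last active construct, which can mislead if trimming stopped at the first few failures. A leftover piece of a dispensable hairpin may disable the core until a deeper cut removes it. This series, however, already passes cleanly beyond every hairpin, and activity never returns. The usual reading is correct.

1. Calculate (construct − empty)/(full length − empty) and apply a cutoff based on control scatter, so that every construct is judged on the same scale.

2. Record 210 as the 3′ boundary, together with the nearest inactive endpoint. The gap between them gives the resolution of the map.

3. Close the 3′ series. The cuts that could have revealed recovery have already been tested.

4. Map the 5′ side and test both trims together, because ends that are separately dispensable may be covering for each other.

5. Confirm that the fragment still resists the same decay pathway, then begin internal mutations. This ensures that the mutations address the original activity.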